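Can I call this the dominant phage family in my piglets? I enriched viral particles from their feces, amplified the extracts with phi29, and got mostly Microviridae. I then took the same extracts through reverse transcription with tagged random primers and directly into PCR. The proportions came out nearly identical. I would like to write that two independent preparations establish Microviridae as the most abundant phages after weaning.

Not yet, because both preparations may favor single-stranded DNA. Your second protocol can recover it without a second-strand step, probably because reverse transcriptase copies DNA and leftover tagged primer supplies the second tag during PCR. Microviridae can therefore dominate either way. Measure your main Microviridae and tailed phages by quantitative PCR on unamplified extract before ranking them. Findings vary between labs and may not carry over to pigs, so also run known single- and double-stranded spike-ins through both protocols and see whether their ratio shifts.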